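Anything applied to a living specimen to permit a measurement may also shift the baseline. In mice with degenerating retinas, urethane anaesthesia makes the spontaneous electrical rhythm slower and its spectral peak sharper. Nobody knows why. The recording looks cleaner, yet it is ketamine with xylazine that gives frequencies matching isolated retina. An attractive signal can owe its appearance to the method.

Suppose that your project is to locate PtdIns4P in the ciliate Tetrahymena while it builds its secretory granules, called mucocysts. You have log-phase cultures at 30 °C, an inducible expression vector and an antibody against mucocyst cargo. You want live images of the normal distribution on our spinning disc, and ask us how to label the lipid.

Any live sensor must attach to its target while the cell is trying to use it. Competition of that sort can reshape a pathway in every cell you image, leaving nothing normal for comparison. The sensor takes the anaesthetic's place, and a brilliant focus could be your deceptively sharp peak. Choosing the construct with the best contrast might select for a pile of stalled vesicles, which you would report as a major lipid pool.

We know this happens in Toxoplasma. There, heavily expressed high-affinity probes such as P4M induce an apical cluster of undersized vesicles with dense granule cargo, probably by withholding the lipid from its normal partners. The cluster is easily taken for the Golgi, and the cells multiply normally. Tetrahymena needs its own test. Start with a low-affinity probe such as GOLPH3, without tandem domains, and try several induction levels. Stain mucocyst cargo alongside probe-free cells given the same inducer, and report only pools seen at levels that leave the cargo pattern unchanged.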